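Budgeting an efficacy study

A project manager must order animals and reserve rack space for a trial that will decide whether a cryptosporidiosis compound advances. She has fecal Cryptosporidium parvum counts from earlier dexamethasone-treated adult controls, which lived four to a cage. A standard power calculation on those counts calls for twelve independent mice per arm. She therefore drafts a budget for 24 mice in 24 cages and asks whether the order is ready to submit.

The order should be rewritten for cages of four, because the planning counts describe grouped animals. Kept alone, roughly four mice in ten may never shed detectably, and output may fall severalfold or much more. The project could abandon a good compound because its controls were barely infected.

To price the grouped design, multiply the independent sample size by 1 + (m − 1)ρ, with m mice per cage and within-cage correlation ρ. Correlations of 0.1, 0.2 and 0.3 turn twelve mice into four, five and six cages per arm after rounding up. The middle assumption requires 40 mice in ten cages.

Order one shipment and randomize whole cages. Budget staff time for repeatedly sampling each marked mouse during ten minutes in a clean beaker. Plan to compare cage averages of each mouse's log(mean count + 1), retaining nonshedders.

Evidence for the size of the housing effect is limited. If individual cages are required, fund a pilot in them first. Either way, make the advancement decision conditional on adequate control shedding.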